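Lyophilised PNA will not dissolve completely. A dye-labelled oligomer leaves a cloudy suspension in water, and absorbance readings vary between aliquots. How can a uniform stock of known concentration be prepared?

The PNA is most likely aggregating, which hydrophobic dyes and purine-rich sequences encourage, so each aliquot carries a different amount of solid. Dissolve it with heat and, if necessary, an organic cosolvent, then measure only the clarified solution.

1. Work with the whole suspension in a low-binding polypropylene tube, protected from light. Aim for about 100 µM and leave out salt and phosphate, which can worsen aggregation.

2. Heat at 55 to 60°C for 10 minutes, vortex, and sonicate briefly in a bath.

3. If it remains cloudy, add acetonitrile to 10 to 20% and warm again. Trifluoroacetic acid at 0.1% also helps by protonating the bases, although fluorescein-labelled PNA often dissolves better in mildly alkaline solution.

4. If that fails, dry the sample, dissolve it in a little DMSO or DMF, and add water gradually. Keep the final assay solvent at about 1% or less, matched in the controls.

5. Cool to room temperature, centrifuge at about 15,000 g for 10 minutes, and transfer the supernatant. Keep any pellet, since strong colour indicates product still to be recovered.

6. Make three independent dilutions to an A260 of 0.2 to 0.8 and scan against a matched blank, ideally at 60°C to reduce base stacking. The blank matters because DMSO and DMF can contribute absorbance at this wavelength.

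7. Subtract the dye's contribution from A260, using its peak absorbance multiplied by the supplier's correction factor. Divide by the PNA extinction coefficient and path length, then multiply by the dilution factor.

The stock is ready when the dilutions agree within about 5%, the baseline beyond the dye band is near zero, and a second spin leaves the concentration unchanged. Store small aliquots at −20°C, and warm and vortex each before use.

If precipitation recurs, keep a 10 to 20 µM stock or store it annealed to its DNA partner. For a persistently insoluble sequence, reorder with two terminal lysines or hydrophilic linkers.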